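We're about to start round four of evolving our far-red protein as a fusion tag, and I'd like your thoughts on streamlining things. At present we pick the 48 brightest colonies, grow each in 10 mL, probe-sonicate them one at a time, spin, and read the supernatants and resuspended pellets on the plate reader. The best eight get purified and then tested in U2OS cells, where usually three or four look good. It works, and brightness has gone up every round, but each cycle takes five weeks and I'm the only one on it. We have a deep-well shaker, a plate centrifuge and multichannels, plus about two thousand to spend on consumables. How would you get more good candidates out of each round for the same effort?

I'd replace sonication with chemical lysis in deep-well plates, and test in U2OS before purifying anything. The first lets you screen four times as many clones, and the second stops purification from limiting how many reach the test that matters. Gentle lysis may also improve your picks, since aggregates can be bright and sonication can disperse them into the supernatant, where they look soluble.

Pick into two 96-well plates with 1 mL of autoinduction medium per well, including four parent wells, two blanks and a soluble control such as mEGFP on each. Use breathable seals, shake at about 800 rpm on a short-throw shaker for 24 hours at your usual temperature, and save glycerol replicas. Read OD600, pellet and freeze. Thaw into 200 µL of B-PER with 0.2 mg/mL lysozyme and nuclease, shake gently for 20 minutes, and spin at 4,000 × g for 20 minutes.

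Read lysate before the spin and supernatant afterwards, which saves resuspending pellets. Rank on both the fraction extracted and soluble fluorescence per OD relative to the parent, and check emission spectra, since selecting for brightness can favour blue-shifted variants. The sonication bias may not hold for every protein, so first lyse a dozen old clones both ways and see which ranking better matches your U2OS results. If mEGFP extracts poorly, add up to three freeze-thaw cycles for all samples. If it extracts fully, suspect aggregation in clones that need sonication.

A plate spin leaves small aggregates behind, so respin the best 30 or so lysates above 20,000 × g for 10 minutes and reread, then run them on a native gel and image the fluorescence. Drop those that stick in the well, and treat smears as suspect. Sequence to remove duplicates, then clone about 24 in parallel into a demanding fusion, such as tubulin, with a co-expressed GFP for normalisation. Image in a glass-bottom 96-well plate, and purify only the best three or four, checking those by SEC and for monomeric behaviour with the OSER assay.

I'd allow roughly 500 for plates and lysis reagents, 900 for cloning and sequencing, and 600 for transfection and imaging. If subcloning becomes the bottleneck, a dual bacterial and mammalian expression vector removes it in later rounds. Even if your hit rate falls to a third, you'd get about eight good candidates, which you can shuffle together for round five.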